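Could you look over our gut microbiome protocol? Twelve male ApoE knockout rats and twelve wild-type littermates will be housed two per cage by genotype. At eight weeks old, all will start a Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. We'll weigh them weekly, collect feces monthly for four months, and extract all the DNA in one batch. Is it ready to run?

Both groups receive the same input, but they have very different capacities to process it. Wherever that is so, equal treatment can mean a manageable burden for one group and runaway accumulation for the other.

In your design, the input is dietary lipid, and the rats without ApoE are poorly equipped to remove it from their blood. They might not reach the first monthly collection, leaving you a wild-type time course with nothing to compare it with.

This particular diet can kill every ApoE knockout within two weeks, although wild-type rats tolerate four months. The animals appear to die of pulmonary edema, probably brought on by acute lipid overload, and too suddenly for weighing to give notice. Other laboratories' results are mixed, so establish what happens in your colony before committing the cohort.

Ask first whether chow will do, as the knockouts have high cholesterol anyway. If a dietary challenge is essential, try a milder one, such as a cholate-free Western diet, on a few knockouts for at least four weeks. From day one, check breathing and activity at least twice daily. Measure lipids before starting, around day five and then weekly, withdrawing the diet if they continue to rise sharply. Euthanize any rat in respiratory distress, and examine casualties promptly. If you find lung edema or fat emboli, drop that diet.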